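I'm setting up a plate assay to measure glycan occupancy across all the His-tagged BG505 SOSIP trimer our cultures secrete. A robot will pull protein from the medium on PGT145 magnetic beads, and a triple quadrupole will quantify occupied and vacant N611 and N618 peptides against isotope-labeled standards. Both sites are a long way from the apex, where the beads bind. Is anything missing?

Add a second purification. Despite their location, those two sites can read more than 20% higher in PGT145-captured trimer than in trimer from tag capture and size exclusion. Peptide standards cannot correct a difference that precedes digestion.

Split one supernatant between your beads and Ni-NTA, take the nickel eluate through size exclusion, and assay its trimer peak alongside the bead sample. Compare each site separately, without presuming that either preparation is the correct one. If they agree within error, automate the beads alone. If another harvest confirms a gap, keep both routes and label every result accordingly.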